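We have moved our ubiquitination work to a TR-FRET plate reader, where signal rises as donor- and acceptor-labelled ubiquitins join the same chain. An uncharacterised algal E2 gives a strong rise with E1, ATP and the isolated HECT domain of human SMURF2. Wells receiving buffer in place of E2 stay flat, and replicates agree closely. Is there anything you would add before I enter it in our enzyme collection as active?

Add wells containing the same concentration of a folded, unchargeable cysteine-to-alanine E2 mutant. Separately, incubate wild type with E1, ubiquitin and Mg-ATP, and check a nonreducing gel for an adduct about 8.5 kDa larger that DTT removes.

Your reader detects chains regardless of what carried the ubiquitin, and buffer wells cannot separate E2 catalysis from E2 presence. Truncated HECT ligases can respond to a noncatalytic E2, although evidence is slim and yours may not. Enter "active" if charging occurs and the mutant wells stay flat. If they rise, transfer remains unproven.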